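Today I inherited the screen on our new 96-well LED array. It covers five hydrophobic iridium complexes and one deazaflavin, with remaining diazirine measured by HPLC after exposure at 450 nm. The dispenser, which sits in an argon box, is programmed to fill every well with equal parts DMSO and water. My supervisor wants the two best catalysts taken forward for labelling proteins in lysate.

That diluent suits the iridium compounds, but I need to think about the deazaflavin. Once the LEDs come on, it will start making dimethyl sulfone from the DMSO and degrade more quickly as a result. This happens in the well, so reading by HPLC offers no protection. I could see a large leftover probe peak and discard a catalyst that works well in buffer.

The essential change is a second reservoir containing phosphate-buffered saline. For each 200 µL well, I will dispense 196 µL of buffer, 2 µL of 10 mM diazirine and 2 µL of 1 mM catalyst. The stocks then contribute the only DMSO, at 2%.

There is room for all six catalysts in both media, with dark controls and exposures of 1, 2, 5 and 15 minutes. I will note any precipitation and lean on the buffer wells, which are closer to lysate.

I won't compromise on 20% DMSO, because no safe cutoff is known. If deazaflavin stalls, absorption spectra from before and after exposure should show whether it has been lost. The finalists still need testing on protein in air.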